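DNA extracted from coffee roots with a soil kit can have dreadful absorbance ratios and still amplify fungal targets. The impurities that spoil the reading need not inhibit PCR once diluted, so a purity requirement throws away working samples.

Cells lining the mouse aorta can all contain traces of the muscle marker Myh11, for reasons still unknown. Treating any trace as contamination then removes the very population under investigation, although other genes would confirm its identity. In each case, a conventional sign of quality overrules a more direct test.

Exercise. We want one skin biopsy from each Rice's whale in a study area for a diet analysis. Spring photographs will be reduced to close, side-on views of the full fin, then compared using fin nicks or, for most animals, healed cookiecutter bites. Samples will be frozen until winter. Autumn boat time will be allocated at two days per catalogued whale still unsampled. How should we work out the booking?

Solution. The booking depends on a list compiled after a pass-or-fail screen, and such screens selectively lose valid cases that depart from the expected form. Viewing angle stands where the absorbance ratio and the muscle marker stood, while the direct test is whether marks can be read. If a sampled whale goes unrecognised at its next sighting, it enters the list again as unsampled. We could book needless days and dart it twice.

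What the laboratory cases cannot tell us is that oblique views can actually improve the visibility of these depressed scars, probably through shading. The evidence is qualitative, so the list needs rebuilding and cannot simply be discounted. Keep every frame with readable detail, even if distant, angled or finless. Grade body marks on focus and contrast, and let angle and fin visibility affect only a separate fin grade. Have two examiners agree on matches, using multiple body marks where fins are plain, and then allot two days for each whale that remains unsampled.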